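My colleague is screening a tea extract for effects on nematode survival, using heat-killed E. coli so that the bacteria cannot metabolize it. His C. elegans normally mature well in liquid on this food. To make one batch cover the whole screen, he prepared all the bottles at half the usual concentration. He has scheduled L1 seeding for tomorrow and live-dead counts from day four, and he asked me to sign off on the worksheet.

Those counts could mistake the survival of arrested larvae for adult lifespan. Heat-killed food may barely meet larval needs, so even halving it can induce dauer, while live food leaves much more room. He should grow the larvae on the established concentration, confirm adulthood, and wash them into the half-strength bottles, controls included. The extract would then be tested at that reduced adult ration. Because the threshold rests on scant evidence, he could instead watch a trial culture for a week, keeping his original plan only if nearly every larva matures.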